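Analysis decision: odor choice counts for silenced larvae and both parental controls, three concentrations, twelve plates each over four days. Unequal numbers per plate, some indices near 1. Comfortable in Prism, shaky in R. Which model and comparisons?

I'd fit a binomial mixed model to the counts, which handles both the unequal numbers and the indices near 1 while keeping the plate as your replicate. It takes only a few lines of R. Make a CSV with one row per plate and columns for genotype, conc, day, a unique plate ID, and the counts on each side (odor and other). Install lme4 and emmeans, then run:

```r
library(lme4); library(emmeans)
d <- read.csv("counts.csv")
d$conc <- factor(d$conc)
d$day <- factor(d$day)
d$genotype <- relevel(factor(d$genotype), ref = "silenced")
m <- glmer(cbind(odor, other) ~ genotype * conc + day + (1 | plate),
           family = binomial, data = d)
e <- emmeans(m, ~ genotype | conc, type = "response")
summary(contrast(e, "trt.vs.ctrl"), by = NULL, adjust = "holm", infer = TRUE)
```

The plate term absorbs extra variation between plates, and day is a fixed block because four days are too few to estimate a variance well. Leave middle-zone larvae out of these counts, but check whether their share differs by genotype, which could indicate a motor problem.

This gives six corrected comparisons, silenced against each parent at each concentration. Claim an effect only where the silenced group differs from both in the same direction. If you silenced with TNT, check whether the UAS-only control falls below the driver-only one at any concentration, since the active strain may reduce attraction by itself. Report all three, but a silencing effect is most convincing where both controls are robustly and similarly attracted.

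To say the effect depends on concentration, test the interaction with drop1(m, test = "Chisq") and check that it isn't just one control dipping. Report odds ratios with confidence intervals, and plot the individual plate indices in Prism. If a whole group chose the odor without exception, its estimates will blow up, so use a rank test for those comparisons.

If you'd rather stay in Prism, calculate ln((odor + 0.5)/(other + 0.5)) for each plate and run a two-way ANOVA with the same six comparisons, Holm-Šídák corrected. That's reasonable when plate totals are broadly similar and genotypes were spread evenly across days, though it weights all plates equally and ignores day.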